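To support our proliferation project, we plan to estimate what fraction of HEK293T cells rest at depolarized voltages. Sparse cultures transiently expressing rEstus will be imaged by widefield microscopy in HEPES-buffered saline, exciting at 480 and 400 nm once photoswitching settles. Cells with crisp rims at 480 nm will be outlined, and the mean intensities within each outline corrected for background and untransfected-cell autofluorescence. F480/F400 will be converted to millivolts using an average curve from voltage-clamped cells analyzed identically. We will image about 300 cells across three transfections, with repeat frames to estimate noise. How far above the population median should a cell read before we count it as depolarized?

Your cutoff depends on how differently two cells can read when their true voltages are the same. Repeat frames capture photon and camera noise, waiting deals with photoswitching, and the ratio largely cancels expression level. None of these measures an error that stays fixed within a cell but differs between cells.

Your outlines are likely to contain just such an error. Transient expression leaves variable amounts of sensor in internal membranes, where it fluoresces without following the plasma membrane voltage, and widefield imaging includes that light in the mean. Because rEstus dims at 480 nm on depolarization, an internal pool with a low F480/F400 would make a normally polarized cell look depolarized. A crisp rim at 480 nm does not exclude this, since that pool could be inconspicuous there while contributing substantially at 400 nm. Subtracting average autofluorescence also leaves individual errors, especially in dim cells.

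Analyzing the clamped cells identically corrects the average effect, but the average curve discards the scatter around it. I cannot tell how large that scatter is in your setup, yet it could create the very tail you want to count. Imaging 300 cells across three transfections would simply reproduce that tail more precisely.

Can you remove that error before trying to set a threshold around it? The unwanted light comes from inside the cell, while the useful signal is concentrated at its edge, so your existing images should let you largely separate them. Simply widening the cutoff would sacrifice modest depolarizations and still pass the cells with the most internal signal.

So far, a hidden pool with a low ratio is only a possibility. That it really can occur has been observed experimentally with rEstus and does not follow from your description: HEK293T cells can contain spots that are bright at 400 nm and dim or absent at 480 nm. The evidence is qualitative, so look inside a few of your crisp-rimmed cells at 400 nm to see how much they carry.

I would trust no millivolt cutoff with the present outlines, since you risk counting internal sensor as depolarization. Trace a thin plasma membrane band in each 480 nm image, take both background-corrected intensities from exactly those pixels, and rebuild the clamp calibration with the same rule. Only then choose a threshold from the between-cell error that remains.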